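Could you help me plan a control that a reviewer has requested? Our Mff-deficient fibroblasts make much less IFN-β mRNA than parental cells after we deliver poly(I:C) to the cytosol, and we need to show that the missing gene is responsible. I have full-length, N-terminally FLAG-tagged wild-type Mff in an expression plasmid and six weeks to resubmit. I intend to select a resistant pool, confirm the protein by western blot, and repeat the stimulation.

I would skip selection and use a transient add-back. In a stable pool, wild-type Mff can accumulate inhibitory phosphorylation at its AMPK site (serine 146, depending on isoform). IFN-β may then stay near knockout levels despite good expression and restored fission.

On the first day, lipofect about 1.25 µg of plasmid per well of a six-well plate, matching parental and knockout controls with empty vector. Keep everything well fed to limit AMPK activation.

Roughly 24 hours later, transfect 1 µg/mL low-molecular-weight poly(I:C), leaving some wells unstimulated to reveal induction by DNA. Harvest at eight hours, before the parental response wanes.

Most importantly, extend your western to the ratio of phosphorylated to total Mff, and compare it with the parental ratio. Two hours of 2 mM AICAR or 20 µM compound C gives high and low standards. Evidence for this problem is thin, so your own blot matters.

Claim rescue if IFN-β rises above the vector-only knockout and MAVS forms mitochondrial puncta. Should the reviewer insist on stable cells, use non-phosphorylatable S146A beside wild-type, S146D and vector pools.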